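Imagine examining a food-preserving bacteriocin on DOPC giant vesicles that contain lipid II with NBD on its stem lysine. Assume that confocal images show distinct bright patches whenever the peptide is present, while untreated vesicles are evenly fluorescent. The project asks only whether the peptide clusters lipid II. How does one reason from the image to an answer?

Start with how the picture forms. Brightness at each point depends on how much probe is there and how strongly it emits. Freely dispersed probe gives an even outline, and probe gathered into regions gives patches, provided it still fluoresces.

A visible patch thus requires both gathering and continued emission. A blank image is ambiguous because either requirement could fail. This matters for plectasin, whose clustering goes unseen with NBD on the lysine and calls for a tail label plus a dye-free check. The proposed, unproven explanations are that the dye hinders binding or assembly, or that assemblies dim it.

Now follow the direction of those errors. Hindered assembly removes patches, and so does dimming. Neither creates them. In the present case patches are visible, and their absence from untreated vesicles ties them to the bacteriocin. There is consequently no false negative to investigate.

Since detection is the whole question, the ordinary reading holds. Retain the lysine probe, show treated and untreated images side by side, and report that the peptide clusters lipid II.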